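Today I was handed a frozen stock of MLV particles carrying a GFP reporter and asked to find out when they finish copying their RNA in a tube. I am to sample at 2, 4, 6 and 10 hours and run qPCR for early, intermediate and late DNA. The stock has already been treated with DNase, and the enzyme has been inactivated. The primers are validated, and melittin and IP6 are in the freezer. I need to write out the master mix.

My first instinct is to open the envelope with melittin, protect the core with IP6 and supply dNTPs, but that would give a feeble yield with hardly any long DNA. I could mistake it for slow kinetics. These particles also need ribonucleotides at millimolar levels, although nobody knows why.

My 2x mix will therefore contain 13.4 mM ATP, 3.5 mM GTP, 1.4 mM UTP and 0.36 mM CTP, all neutralized. I must not skimp on ATP. The rest is 50 mM Tris at pH 7.4, 150 mM NaCl, 6.6 mM MgCl₂, 80 µM IP6, 12.5 µg/mL melittin, and dATP, dCTP, dGTP and dTTP at 104, 120, 92 and 160 µM. Nucleotides will exceed magnesium, which I will leave alone.

Each time point gets 10 µL of mix, 8 µL of particles and 2 µL of water at 37 °C, followed by column cleanup. If yields disappoint, I will resist piling in IP6, because sturdier cores need not make more DNA. The requirement may vary between buffers, so I will include a ribonucleotide-free tube beside my no-dNTP control.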